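An electrophysiologist would naturally assume that a neuron with a low locking score is ignoring the stimulus. Yet alternating current applied to the cerebellum can make thalamic cells fire precisely, twice per cycle, at opposite phases. The score averages those phases and comes out near zero.

A microbiologist can be fooled too. Some antibiotics push the light-scattering spectra of susceptible bacteria in opposite directions while leaving other cells unaltered, so the average looks untreated. Each has pooled responses that needed to be seen apart, which brings me to your plan.

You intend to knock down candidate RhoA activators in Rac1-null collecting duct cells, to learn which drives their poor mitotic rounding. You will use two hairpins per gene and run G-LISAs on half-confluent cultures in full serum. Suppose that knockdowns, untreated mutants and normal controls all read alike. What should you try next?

Those dishes pool cells from every stage of the cycle. Nothing need cancel here, because the many unaffected cells are enough to swamp a few abnormal ones. Even a perfect knockdown would barely move the total, and you might discard the right gene. Since the assay keeps no single-cell record, reanalysis won't help.

These mutants show their excess RhoA activity in G2, so repeat the assay on synchronized cells. Try 9 µM RO-3306 for 16–20 hours and lyse at once, keeping asynchronous and double-thymidine G1/S dishes for comparison. Include GEF-H1 knockdown as a positive control, since it corrects the excess, and judge each candidate by its G2 reading.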